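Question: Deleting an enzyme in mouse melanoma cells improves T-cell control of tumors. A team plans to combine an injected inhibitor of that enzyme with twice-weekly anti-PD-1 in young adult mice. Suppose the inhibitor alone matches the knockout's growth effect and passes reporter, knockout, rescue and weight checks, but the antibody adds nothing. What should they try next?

Model answer: A cell-restricted change has been replaced by a body-wide one. That puts the intended responders under treatment as well, so an apparent copy may operate quite differently. If this inhibitor depletes T cells, the antibody has little to act on, and a good target could be abandoned.

Acriflavine illustrates the risk in lung tumors. Despite passing those checks, it can halve leukocytes and act without adaptive immunity, while Ago2 deletion triples them and requires it. The explanation is open and results vary between labs, so melanoma needs its own test.

The team should pause the combination, count CD45+ cells per milligram at about day five, and compare inhibitor and knockout with their controls in normal and Rag2-deficient hosts. If the drug lowers infiltration or retains its benefit without T and B cells, they should evaluate a different compound before returning to anti-PD-1.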